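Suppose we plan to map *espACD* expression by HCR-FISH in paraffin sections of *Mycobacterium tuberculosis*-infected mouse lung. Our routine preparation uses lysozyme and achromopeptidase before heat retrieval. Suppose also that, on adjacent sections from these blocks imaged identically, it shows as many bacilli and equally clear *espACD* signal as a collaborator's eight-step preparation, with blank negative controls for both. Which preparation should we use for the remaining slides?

Work back from what produces a positive bacillus.

1. A bacillus is counted when enough probes bind its 16S rRNA. It is scored as expressing when probes also bind its mRNA.
2. Both signals depend on how much RNA is present and how much of it probes can reach.
3. Because rRNA is abundant, partial access can still give a convincing image. In paraffin-embedded mouse lung, heat retrieval alone gives rRNA signal while leaving some bacilli unseen. Routine enzymes may also miss scarce mRNA, though that is less certain.
4. Where labeling falls short, the remedy is stepwise envelope pretreatment. Under RNase inhibition, sections receive amylase with pullulanase, SDS, proteinase K, achromopeptidase, HCl, two mycolate esterases and lysozyme, followed by retrieval. This reveals bacilli that heat alone misses and allows single-operon mRNA detection.
5. Results differ between labs, so the choice rests on a check of your own tissue with an mRNA known to be expressed. The sign that calls for a switch is visible rRNA with little specific mRNA.
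6. Here, the adjacent sections supply that check. Equal counts mean that the longer preparation recovers no additional bacilli. Equally clear *espACD* signal, with blank controls, means that the routine one already reaches the transcript of interest.

It follows that purifying two esterases and spending over five hours on incubations would buy nothing for these blocks, whatever the reason the shorter preparation works.

Dewax and rehydrate the remaining sections, apply lysozyme and achromopeptidase at your usual amounts and times, and perform retrieval. Hybridize with the 16S, *espACD* and negative-control probes, amplify, and keep the mountant and imaging settings constant. Identify bacilli in the rRNA channel and score *espACD* within them. Use the routine preparation for the whole series.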